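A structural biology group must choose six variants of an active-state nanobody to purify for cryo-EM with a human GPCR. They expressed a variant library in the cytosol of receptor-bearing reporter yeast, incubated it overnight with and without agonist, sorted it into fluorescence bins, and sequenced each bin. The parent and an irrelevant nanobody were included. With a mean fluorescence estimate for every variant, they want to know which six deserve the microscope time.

The ranking depends on how stabilization becomes fluorescence. Let S be surface receptor relative to the control, and let f be the fraction of signaling retained per receptor. Below reporter saturation, the background-subtracted variant-to-control ratio is R ≈ S × f.

Ranking the dimmest variants first assumes that S stays at one, so that tighter binding only excludes more G protein. Yet a stabilizer can apparently help a poorly trafficked receptor reach the surface. Whenever S exceeds 1/f, the binder brightens the cell. Stimulated output can climb twofold to more than tenfold without any basal rise, and the dimmest variants may then simply have lost binding. When S is below 1/f, the binder inhibits.

Calculate the parent's R separately with and without agonist. If it enhances, shortlist variants with high stimulated R and basal R near one. If it inhibits, shortlist low stimulated R.

This model has limited, correlational support, and R is not an affinity. Before committing to six, retransform candidates, measure surface receptor, test an unrelated receptor, and confirm an agonist-affinity shift.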